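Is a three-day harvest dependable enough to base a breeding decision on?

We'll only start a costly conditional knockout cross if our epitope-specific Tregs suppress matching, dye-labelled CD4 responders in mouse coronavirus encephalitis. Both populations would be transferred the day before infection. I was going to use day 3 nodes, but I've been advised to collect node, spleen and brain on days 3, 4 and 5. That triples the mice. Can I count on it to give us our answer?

Yes. That design reveals suppression in this model, and your original one could make you cancel the cross for the wrong reason. Matching Tregs increase both responder numbers and dye dilution in the day 3 node. The wider sampling shows the rest: spleen and brain counts stay lower, and node division is inhibited on days 4 and 5. Node counts themselves dip below controls on day 4 and overtake them again a day later.

The early excess probably comes from divided cells being held in the node, but the design works just as well if a brief rise in recruitment or division contributes. You don't need to settle that for your decision.

Include mice without Tregs at every harvest. Count responders per whole organ, keeping transferred Tregs out of the gate, and examine the dye in node and spleen. For the brain, lean on day 5, since few cells arrive sooner. If you see the spleen and brain deficit along with reduced later division, start breeding, however high the day 3 node count is.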